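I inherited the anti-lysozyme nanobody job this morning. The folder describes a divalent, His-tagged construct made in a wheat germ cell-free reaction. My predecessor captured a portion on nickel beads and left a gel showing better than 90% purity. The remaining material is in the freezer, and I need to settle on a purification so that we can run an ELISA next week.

Normally I would wash with imidazole and trust the gel. The weakness is that both can miss the yellow pigment that clings to proteins secreted by methanol-induced Pichia. For that material I would add 20 column volumes of 1% LDAO, then clear the detergent with 30 of buffer.

This batch was translated in wheat germ extract, though, with no yeast culture involved. I have no reason to add detergent. I'll bind it, wash with 20 mM imidazole, elute with 300 mM and check a gel before desalting for the ELISA.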